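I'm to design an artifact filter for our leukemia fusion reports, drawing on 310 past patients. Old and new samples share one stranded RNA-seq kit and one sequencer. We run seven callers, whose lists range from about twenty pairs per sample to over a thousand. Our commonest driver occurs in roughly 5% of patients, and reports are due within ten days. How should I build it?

Batch differences would be the usual worry, but the kit and instrument are the same throughout.

What gives me pause is combining witnesses when one talks fifty times as much as another. If every mention earns a count, the talkative witness's repeated mistakes become the group's verdict on what is common. My longest list could put a real driver's name in dozens of patients who lack it. The next patient who really has it would then lose the call as background, however many programs found it.

So I'll record who called what, past and present, and ask for agreement before looking at frequency. After harmonizing gene names and matching pairs in either order, I'll require three of seven votes. A past patient counts only if one sample meets that same bar, and pairs above 10% on that count go. A separate frequency for each caller will tell me when to discount one vote and review the others. Known pathogenic pairs with two votes are exempt. Before release I'll test confirmed cases, each left out of the table, and their drivers should all survive.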